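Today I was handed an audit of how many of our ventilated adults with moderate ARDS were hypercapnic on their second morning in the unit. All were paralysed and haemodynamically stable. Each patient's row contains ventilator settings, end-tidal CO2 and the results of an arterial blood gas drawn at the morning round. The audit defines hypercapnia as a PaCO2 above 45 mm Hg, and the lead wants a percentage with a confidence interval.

I will classify each patient directly from the arterial PCO2 column. It is the quantity named in the definition, and it was measured in everyone at the time that matters.

The difficulty with patients like these arises when exhaled CO2 has to stand in for blood. Ordinary end-tidal readings run roughly 10 mm Hg low in ARDS, and further below in hypercapnia, so they miss cases. If I were collecting estimates without blood samples, I would consider a 10-second inspiratory hold followed by a 4-second expiration, which closes the average gap. Here every row has an arterial result, so there is nothing to estimate and the ordinary audit calculation is right.

My steps are these.

1. I will confirm that each patient appears once and that the sample time falls on the second morning.
2. I will check that all results are in mm Hg, multiplying any in kPa by 7.5. I will look up implausible entries in the original laboratory record.
3. I will mark a patient as hypercapnic when PaCO2 is above 45. A value of exactly 45 does not meet the definition.
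4. I will divide the number marked by the number of eligible patients and multiply by 100.
5. I will calculate a 95% Wilson confidence interval for that proportion. With one observation per patient, I need no adjustment for repeated measurements.
6. I will report the count, denominator, percentage and interval, along with the median PaCO2 and its interquartile range.

If a patient has a normal end-tidal value and a high arterial one, I will count that patient as hypercapnic, since such disagreement is expected in ARDS. The report will state that classification used arterial blood and that it describes the second morning only, under the ventilator settings in use at the time.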